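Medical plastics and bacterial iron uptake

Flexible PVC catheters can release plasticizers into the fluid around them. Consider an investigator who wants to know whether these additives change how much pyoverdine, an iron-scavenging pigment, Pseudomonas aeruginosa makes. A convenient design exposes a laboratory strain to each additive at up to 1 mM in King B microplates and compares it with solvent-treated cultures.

This design can overlook a large response. Certain plasticizers have no detectable effect in King B microplates, although at 1 mM they reduce pyoverdine by about one-fifth to four-fifths in M9 succinate flasks. How far this extends beyond the strain in which it is known remains unsettled.

Negatives should therefore be repeated at the highest screened dose in M9 succinate, in shaken Erlenmeyer flasks filled to 10% of capacity. Change both medium and vessel, since a new medium alone may leave the effect hidden. Greater oxygen supply is one proposed, unconfirmed reason for the difference.

Divide the supernatant's A405 by the culture's A580, and compare this with matched solvent flasks. Include compound blanks without cells and inspect each absorbance, because droplets could pass for extra biomass and clumps distort the density reading.

A decrease demonstrates activity at the dose tested, leaving the concentrations released by a catheter to be examined separately. The investigator should carry flask positives into a dilution series, and report the rest as without detectable effect at 1 mM in M9 succinate flasks.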